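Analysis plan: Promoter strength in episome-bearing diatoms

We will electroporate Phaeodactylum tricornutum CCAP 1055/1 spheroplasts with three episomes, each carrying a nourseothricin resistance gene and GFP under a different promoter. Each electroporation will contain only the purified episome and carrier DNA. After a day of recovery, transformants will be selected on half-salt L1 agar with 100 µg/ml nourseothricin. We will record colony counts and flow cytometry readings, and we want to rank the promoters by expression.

Select all three constructs on the ordinary nourseothricin plates as planned, using one batch of medium. Extra adenine is needed when cells freshly edited at APT are selected on 2-fluoroadenine, where omitting it loses nearly all the resistant colonies. These electroporations deliver only episomes, so APT remains intact and selection rests on the antibiotic alone. The plates therefore need no supplement, and 5 µg/ml adenine would inhibit the transformants we want.

Plates will be kept at 18 °C with 16 hours of light daily for about two weeks. Colony counts will be reported per microgram of episome for each electroporation.

We will pick the same number of colonies for each construct, grow them under antibiotic selection, and measure them at a matched growth stage. For each clone, expression will be the median GFP signal minus that of untransformed cells. Clones will serve as the replicates, since cells within one culture are not independent. We will rank the promoters by their mean across clones and report the spread alongside each mean.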